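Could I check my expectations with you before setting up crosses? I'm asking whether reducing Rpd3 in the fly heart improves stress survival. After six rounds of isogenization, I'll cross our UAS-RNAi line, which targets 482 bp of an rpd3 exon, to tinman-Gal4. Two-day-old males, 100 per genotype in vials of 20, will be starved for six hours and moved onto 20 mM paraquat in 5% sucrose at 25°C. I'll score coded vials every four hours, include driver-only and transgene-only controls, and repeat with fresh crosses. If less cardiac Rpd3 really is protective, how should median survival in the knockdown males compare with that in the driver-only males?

The driver should express the hairpin in the heart and lower Rpd3 there, while the driver-only males keep normal levels. Paraquat generates superoxide, so a protective change should delay death.

My first thought is whether genetic background could obscure that, since paraquat survival varies a good deal between stocks. But six rounds of isogenization should remove most of those differences, and your two controls cover the effects of carrying either insertion alone. Age, sex, starvation and dose are matched, so I see no reason to expect background to mask a real benefit. At 20 mM, deaths should be spread over roughly one to a few days, which four-hourly scoring resolves well. Five vials per genotype, repeated with fresh crosses, should reveal a moderate shift.

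So if less cardiac Rpd3 is protective, the knockdown males should have a longer median survival than the driver-only males, with their survival curve shifted to the right. They should outlast the transgene-only males too.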